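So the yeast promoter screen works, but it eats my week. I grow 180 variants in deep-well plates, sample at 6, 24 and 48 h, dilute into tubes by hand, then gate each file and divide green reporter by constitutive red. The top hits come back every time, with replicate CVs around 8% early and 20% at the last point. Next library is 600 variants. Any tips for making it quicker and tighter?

Your screen sounds healthy, so I'd mostly cut the handling.

1. Dilute by multichannel into 96-well plates and borrow a cytometer with a plate loader. Seven plates should take roughly 4 to 7 h, so stagger inoculations.
2. Batch-apply one gating template and export median per-cell green/red.
3. Tackle evaporation and uneven aeration, the likeliest sources of late scatter, with 500 µL cultures, breathable seals and fast, humidified shaking. Mapping your existing 48 h data by well will reveal edge effects. If scatter persists, some glucose-starved cells may be acidifying and losing green signal. If a constitutive green control splits late, use an mScarlet-I reporter divided by forward scatter.
4. Put the same reference strains on every plate and shuffle positions between replicates.
5. Screen everything once, then replicate the best 60. Drop 48 h if it ranks variants as 24 h does.

If libraries reach the thousands, switch to pooled sorting and sequencing.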